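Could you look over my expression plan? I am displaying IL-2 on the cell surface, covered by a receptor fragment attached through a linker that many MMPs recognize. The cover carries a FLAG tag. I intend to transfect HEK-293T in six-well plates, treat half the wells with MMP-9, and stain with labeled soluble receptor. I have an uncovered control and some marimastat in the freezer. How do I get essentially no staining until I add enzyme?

The most useful change is to your cells. HEK-293T expresses MMP-2 and MMP-11, plus membrane-anchored MMP-15, -16 and -17, and could uncover nearly all your IL-2 before harvest. Marimastat reduces this but should not be expected to give the baseline you want. Other groups have had mixed results, so begin by checking your own culture.

1. Make a version with a 3C-cleavable linker of equal length, and stain both without enzyme. Staining of the MMP version alone points to the cells. Staining of both means the cover needs improving.

2. If the cells are responsible, obtain a line lacking all five MMPs. To make it yourself, electroporate Cas9 with three guides per gene, sort single cells, and sequence all five loci in every candidate. Budget at least several weeks. Support for this approach is narrow, and it is unknown whether fewer deletions would do.

3. Check that the clone makes uncovered IL-2 as well as its parent. Any reporter cells you add later should also be knockouts, since they could cut the linker during the assay.

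4. Transfect at about 70% confluence, switch to Opti-MEM at 24 hours, and harvest at 48 hours. Include mock, uncovered and 3C wells.

5. Correct staining for expression, then compute leak = (undigested − mock)/(uncovered − mock). You want leak equal to the 3C version, and staining near the uncovered level after MMP-9.

6. Blot for FLAG and IL-2. A smaller IL-2 band without FLAG in undigested samples reveals early cutting.

If you need data sooner, titrate marimastat from transfection onward, take the lowest nontoxic dose at which background stops falling, and wash it away immediately before a brief digestion. Plan on partial masking, and do not count on GM6001 doing better. If your parental cells already give acceptable leak, you can skip the editing.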